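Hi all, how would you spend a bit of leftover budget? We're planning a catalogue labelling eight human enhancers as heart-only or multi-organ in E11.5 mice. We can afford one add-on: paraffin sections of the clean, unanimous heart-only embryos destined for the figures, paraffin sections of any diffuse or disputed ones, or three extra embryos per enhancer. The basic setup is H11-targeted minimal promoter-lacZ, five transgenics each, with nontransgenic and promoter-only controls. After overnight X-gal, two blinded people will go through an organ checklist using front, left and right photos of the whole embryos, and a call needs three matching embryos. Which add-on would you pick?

Targeting to H11 removes most position effects, so five transgenics should largely repeat one pattern. Any activity contributed by the locus or minimal promoter will appear in the promoter-only embryos. Overnight X-gal can reveal endogenous galactosidase, but the nontransgenic controls cover that. Three more embryos would therefore mostly strengthen reproducibility, which is already reasonably protected.

The stain also deposits a dense blue precipitate. At E11.5, a strongly stained heart lies directly in front of the foregut and lung buds and just above the liver, where it can conceal their signal or make it look cardiac. Fixation makes the surrounding tissue more opaque, and photography collapses depth. Side views help, but weak internal staining must still be seen through the body wall and limb buds.

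These effects bear unequally on the two labels. Multi-organ requires only visible staining in a second organ, whereas heart-only asserts absence everywhere else, including places that the photographs show poorly. Blinding and the three-embryo rule cannot correct this, because the same domain would be hidden from both readers in every embryo. A wrong heart-only call could thus be perfectly clean and unanimous.

Sectioning diffuse or disputed embryos would help locate their staining, but those cases are already recognised as uncertain and can be reported that way. The clean cases risk entering the catalogue as confident errors, and sections are the only offered means of testing them.

Paraffin processing has its own effects. It consumes the intact specimen, which is acceptable because the figure photographs will already exist. Clearing solvents can also leach some of the blue product, so xylene exposure should be kept brief to preserve faint domains. Sections cannot reveal expression where substrate never penetrated, although embryos at this stage are generally small enough for whole-mount staining.

The money should go to paraffin sections of the clean, unanimous heart-only embryos, cut serially through the trunk. Where reproducible staining outside the heart exceeds the controls, the enhancer becomes multi-organ, and where none appears, the heart-only label stands.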